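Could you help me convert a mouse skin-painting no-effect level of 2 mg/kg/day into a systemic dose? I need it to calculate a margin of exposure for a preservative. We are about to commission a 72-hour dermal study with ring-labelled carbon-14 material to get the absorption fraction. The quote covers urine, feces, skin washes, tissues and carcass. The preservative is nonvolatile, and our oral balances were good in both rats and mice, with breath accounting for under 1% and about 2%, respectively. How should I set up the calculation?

Your quote has no expired-air collection, and neither oral balance tells you what mice will exhale after skin application. Label metabolized to CO₂ was absorbed, and low volatility and a ring label do not prevent that metabolism. At a low dermal dose it can be around a quarter of the absorbed label, which would leave your systemic dose and margin a quarter too low. That size rests on limited evidence, so do not use it as a correction. Do not treat your oral 2% as a ceiling either.

1. Amend the order to include air traps at every dose, especially the lowest, and include a dose matching your no-effect level. This is the change that matters most.
2. Have each mouse kept in its own sealed, flow-through glass chamber that separates urine from feces, with the application site protected from grooming.
3. Route the exhaust through two isopropanol traps for organic vapours, followed by two 1 N sodium hydroxide traps for CO₂. Keep all four on ice.
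4. Replace them at 4, 8, 12 and 24 hours and daily thereafter. Request individual counts, and shorter intervals if label breaks through to either backup trap.
5. Request a dosed chamber without a mouse to test for evaporation, barium carbonate precipitation to confirm CO₂, and a comparison of the trapped percentage with the radiochemical impurity level.
6. Calculate F = (urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles) / applied activity. List washed dose-site skin separately as potentially absorbable.
7. Look for 90–110% recovery, and compare any shortfall with F. A large skin wash can make recovery look good while much of the absorbed label is missing.
8. Multiply 2 mg/kg/day by F to obtain the systemic no-effect dose, then divide by the estimated human systemic exposure to obtain your margin.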